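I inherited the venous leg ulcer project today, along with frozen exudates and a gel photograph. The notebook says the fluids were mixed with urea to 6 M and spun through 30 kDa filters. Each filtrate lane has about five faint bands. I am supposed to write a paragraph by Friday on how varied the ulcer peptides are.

I cannot call these ulcers peptide-poor yet, because filtering in plain urea leaves many peptides unrecovered. Sending those filtrates for mass spectrometry would just carry the shortfall forward.

I will thaw one exudate and prepare matched aliquots in urea, urea plus 0.05% RapiGest, and urea plus 0.1% trifluoroacetic acid, letting each stand for 30 minutes before spinning. Fuller lanes with an additive would tell me the extraction was at fault. Unique peptide counts will decide my buffer. Meanwhile, my paragraph can describe only what urea alone recovered.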